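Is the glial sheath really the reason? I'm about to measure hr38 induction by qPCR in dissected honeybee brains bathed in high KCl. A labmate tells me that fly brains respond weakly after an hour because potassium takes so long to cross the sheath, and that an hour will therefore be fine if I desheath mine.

Slow entry is only a possibility, since the cause is unknown. You therefore can't count on desheathing to make an hour sufficient. In dissected adult fly brains, an hour of KCl roughly doubles hr38 and mainly induces stress genes, whereas 90 minutes brings more genes and bigger changes. That timing isn't established for bees, but it is a reason to check. Prepare your brains as intended, and measure hr38 at 0, 60 and 90 minutes in KCl and normal saline. Choose 90 if induction over saline grows, or 60 if it is already just as strong.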